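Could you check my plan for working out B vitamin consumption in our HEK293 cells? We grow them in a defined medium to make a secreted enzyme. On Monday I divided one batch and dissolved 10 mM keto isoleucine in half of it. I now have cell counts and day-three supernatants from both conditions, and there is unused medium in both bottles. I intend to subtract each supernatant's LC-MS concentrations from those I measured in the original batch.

Give each condition its own starting value. Keto isoleucine can deplete riboflavin before cells are added, possibly by more than half at your dose, and your subtraction would count that as consumption. Thiamine forms adducts but stays essentially level, so it won't warn you.

Assay riboflavin in both bottles with a labeled internal standard, since the evidence is thin and comes from CHO medium. If they differ, repeat the run, measuring each medium at seeding and incubating cell-free flasks alongside. Consumption is each medium's starting concentration minus its final concentration, less the chemical loss.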